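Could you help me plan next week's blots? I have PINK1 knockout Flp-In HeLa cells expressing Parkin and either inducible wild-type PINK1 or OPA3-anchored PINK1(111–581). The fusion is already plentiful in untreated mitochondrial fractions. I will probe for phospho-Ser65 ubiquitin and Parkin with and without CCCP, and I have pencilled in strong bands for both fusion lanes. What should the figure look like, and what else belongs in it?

I would pencil in little or no phosphorylation for both fusion lanes, and a CCCP-dependent signal for wild type. Your anchor bypasses the TOM complex, whose engagement is probably what permits activation. Published Parkin recruitment by such fusions might come from high expression or feedback amplification.

Your most useful addition is HSP60–PINK1(111–581). It carries the same fragment, including the predicted helix from Ile111 that packs against the C-terminal extension, but travels through TOM. If it responds and yours does not, targeting explains the difference. Add D384A as the inactive control.

Match expression, then give vehicle or 10 µM CCCP for three hours. Look for OPA1 cleavage to verify depolarization and basal PINK1 cleavage to verify import. Blot total and phospho-Ser228 PINK1 alongside your two substrates, scaling each to a mitochondrial loading control and then to CCCP-treated wild type. Your fusion will probably be abundant and uncleaved.

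Results vary between labs, and blank blots cannot exclude weak activity, so test this with an induction series, scoring both phosphorylation and Parkin recruitment.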